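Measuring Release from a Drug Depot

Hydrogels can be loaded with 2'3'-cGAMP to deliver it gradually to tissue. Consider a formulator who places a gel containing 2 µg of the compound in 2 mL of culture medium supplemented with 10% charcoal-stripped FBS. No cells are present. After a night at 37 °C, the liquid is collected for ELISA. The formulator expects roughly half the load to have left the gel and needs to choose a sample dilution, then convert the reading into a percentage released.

The concentration around a depot reflects both release and destruction, so the calculation depends on the serum. Ordinary FBS destroys cGAMP through soluble ENPP1. One might expect the same of stripped FBS, since most protein survives stripping. Bulk protein, however, is no guarantee of a particular enzyme's activity, and stripped serum can leave cGAMP essentially intact overnight.

The working assumption here is thus that released cGAMP accumulates. Half the load in 2 mL gives 500 ng/mL. Dividing by the midpoint of the ELISA curve, say 2 ng/mL, gives a 250-fold dilution. After multiplying the reading by that factor, calculate:

Percentage released = 100 × concentration × medium volume / mass loaded.

Apply no decay correction borrowed from ordinary serum. It would inflate the answer, possibly beyond 100%.

This behavior has been reported for a single commercial product, and its cause is unknown. Verify it by incubating free cGAMP in the same medium alongside the gel and comparing final with initial concentrations. If much disappears, try another lot. The stability should never be extrapolated to blood.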